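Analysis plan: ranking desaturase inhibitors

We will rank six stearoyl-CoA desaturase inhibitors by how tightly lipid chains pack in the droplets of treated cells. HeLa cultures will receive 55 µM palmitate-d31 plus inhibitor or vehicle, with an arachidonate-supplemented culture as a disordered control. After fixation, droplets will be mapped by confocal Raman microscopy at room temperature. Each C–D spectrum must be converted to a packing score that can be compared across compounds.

Scores will be based on mixtures of the phospholipids DOPC and DPPC-d62. Ratios of 0–8 cover nearly all band shapes in these cells, and palmitate-loaded droplets lie close to pure DPPC-d62. Oleic/palmitic-d31 standards also vary with ratio but, conceivably owing to poor mixing, miss the ordered droplets on which our ranking depends.

We will first measure dried spots of both series at 0, 1, 2, 4 and 8, at room temperature and several positions each. Acceptance requires consistent positions and close overlays with our most saturated and most unsaturated treatments, tolerating a slight shortfall at the ordered end.

On acceptance, we will measure phospholipid spots at 0.5 intervals, about ten positions apiece, normalize over 2000–2300 cm⁻¹ and interpolate. Each spectrum will be fitted as reference, background and linear baseline. The resulting ratio indexes order, not composition.

The most ordered droplets peak just below pure DPPC-d62 and will be reported as out of range. We will rank compounds by median score, counting those droplets as most ordered, and tie any compounds whose medians fall off the scale.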